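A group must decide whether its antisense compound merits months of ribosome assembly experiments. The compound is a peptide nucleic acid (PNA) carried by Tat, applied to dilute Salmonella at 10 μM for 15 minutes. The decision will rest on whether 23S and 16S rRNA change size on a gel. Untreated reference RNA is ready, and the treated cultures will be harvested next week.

A gel records the outcome of treatment, lysis and purification together. Ribosome experiments are justified only if a change arose during treatment, so work out what each origin predicts.

An antisense effect should depend on PNA sequence and persist whichever way cells are opened. An extraction artifact should follow the lysis method and may ignore sequence. Tat-PNA with hot formamide fits the second pattern, producing conspicuously shifted rRNA that survives column cleanup. Gentle lysozyme lysis ahead of identical columns leaves the bands in place.

These predictions dictate a crossed design. Divide targeting, scrambled and untreated cultures between hot formamide and lysozyme (0.5 mg/mL in TE, pH 8.0, for 5 minutes at room temperature). Purify everything on miRNeasy columns. For each lysis, calculate treated minus untreated migration distance on one denaturing gel. If both conjugates give a difference only with formamide, it offers no reason to pursue ribosome damage.

Free Tat or another carrier can miss the artifact, so test every intact conjugate. Use your own strain and dose, because its generality is uncertain.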